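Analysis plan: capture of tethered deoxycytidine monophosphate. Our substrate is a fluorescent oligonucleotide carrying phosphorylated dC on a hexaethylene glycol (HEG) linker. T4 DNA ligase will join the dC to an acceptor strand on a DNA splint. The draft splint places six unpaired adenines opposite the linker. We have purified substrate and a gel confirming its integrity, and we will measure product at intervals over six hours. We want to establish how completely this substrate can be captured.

Make a splint with two unpaired thymidines the primary condition. Two bases match HEG's typical span of about 19 Å. Six stacked adenines span about 29 Å, beyond its fully extended 24.5 Å, so poor capture with the draft would say little about the substrate. If six positions are required, use thymidines, which can loop out, and expect tens of times more product than with adenines. This explanation is inferred from yields and geometry, so check it by comparing the splints, reporting product as a fraction of each lane's total signal.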